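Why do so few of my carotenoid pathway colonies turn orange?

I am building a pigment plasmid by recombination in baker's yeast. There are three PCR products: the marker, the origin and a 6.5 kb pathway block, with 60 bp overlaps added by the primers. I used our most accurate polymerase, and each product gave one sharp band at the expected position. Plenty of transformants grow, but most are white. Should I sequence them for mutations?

Best answer: Check the ends of the pathway block first. A long amplicon can lack its overlaps and still look perfect, because 60 bp is only about 1% of its length. Yeast can then close the marker and origin into a plasmid without it, giving white colonies.

Order primers of about 20 nucleotides matching the outermost bases of each fragment, and use them to re-amplify the purified, diluted products. Your tailed primers would rebuild anything missing, so leave them out. Include a water control and, if you have one, a correctly assembled plasmid.

If that plasmid amplifies and a fragment does not, remake the fragment from its original template with another polymerase, such as PrimeSTAR GXL, even at lower stated fidelity. Then retest. If both fail, fix the test. Passing means only that some molecules are complete.

Transform about 50 fmol of each passing piece and sequence the plasmid you keep. The evidence for this failure is narrow and indirect, so confirm that the orange fraction rises, and check the junctions in white colonies by PCR.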